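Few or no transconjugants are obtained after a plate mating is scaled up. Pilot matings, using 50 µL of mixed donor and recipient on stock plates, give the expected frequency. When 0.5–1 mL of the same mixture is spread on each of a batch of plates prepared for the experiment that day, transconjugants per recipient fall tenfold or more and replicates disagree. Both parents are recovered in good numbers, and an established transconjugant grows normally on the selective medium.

The likeliest cause is that the matings are too wet. Freshly poured plates absorb liquid much more slowly than stock plates that have lost water in storage, and these are receiving ten to twenty times the volume. Cells stay suspended in a film instead of being packed together, and plasmids with rigid pili, such as RP4, transfer poorly in liquid. Uneven drying would also explain the scatter.

The causes and their fixes, in order of likelihood, are these:

1. The surface stays wet. Dry the plates unsealed and inverted at 37 °C for one to two days, or use plates about two weeks old. A brief spell in a flow hood or two days closed on the bench may not remove enough water from the agar. Concentrate the cells into about 100 µL per plate, let the inoculum soak in completely, and incubate the plates unbagged.
2. The cells are too sparse. If the pilots were compact spots, spreading may have reduced the number of cells per unit area. Pellet each portion gently, resuspend it in 50 to 100 µL, and spot it without spreading.
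3. The new medium differs from the stock. Check the recipe, agar concentration and any supplement the donor needs, and remake it if anything differs.

To tell these apart, use one mixture on stock plates, fresh plates and fresh plates that have been dried. The drying needed may differ between organisms, so try both 30 to 60 minutes with lids off in the hood and the longer treatment. On each type, compare a 50 µL spot with a 0.5 mL spread, in duplicate, keeping the pilot's mating time and temperature. If drying restores transfer, moisture was responsible. If spreads remain poor even where they soak in promptly, suspect cell density. If even the spots fail on thoroughly dried new plates but work on stock, suspect the medium.

For the next large mating, put several spots of the pilot size on each dried plate and pool them at harvest, which preserves the conditions known to work. Test a spare plate first with a 50 µL drop, which should disappear in roughly 15 minutes, and as quickly as on a stock plate. If results still vary, collect the cells on 0.45 µm filters and incubate these cell side up on dried agar.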